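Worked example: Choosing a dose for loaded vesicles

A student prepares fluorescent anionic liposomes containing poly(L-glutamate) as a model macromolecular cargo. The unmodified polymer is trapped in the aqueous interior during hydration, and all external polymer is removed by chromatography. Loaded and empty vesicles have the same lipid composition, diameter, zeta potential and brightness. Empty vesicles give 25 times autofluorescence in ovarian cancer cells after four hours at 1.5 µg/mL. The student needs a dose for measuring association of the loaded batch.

The established dose of 1.5 µg/mL is the right starting point. A cell encounters the outside of a vesicle, so the relevant question is whether that surface has changed. Poly(L-glutamate) can sharply reduce association when many chains are tethered by their ends to the outer membrane, where they are thought to create a hydrated barrier. In that arrangement, matching size and charge offers little reassurance.

Here the polymer is enclosed in the aqueous core, and none remains outside. Both batches present the same lipid surface, so the loaded vesicles should also read near 25 times autofluorescence. No allowance for additional lipid is needed.

The assay proceeds in the ordinary way. Replicate wells receive loaded vesicles, empty vesicles or medium alone for four hours. All wells are washed identically and read at one instrument setting. The mean of the medium-only wells is subtracted, and the remaining fluorescence is converted to lipid mass with a standard curve of the corresponding preparation. The result represents surface-bound and internalized vesicles together.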